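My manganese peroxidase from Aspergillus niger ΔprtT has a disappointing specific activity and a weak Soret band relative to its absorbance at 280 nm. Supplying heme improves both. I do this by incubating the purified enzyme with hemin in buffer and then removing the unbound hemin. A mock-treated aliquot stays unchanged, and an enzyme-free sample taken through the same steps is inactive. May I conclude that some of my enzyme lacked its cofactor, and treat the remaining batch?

You may. Doubt arises when hemoglobin is fed to growing cultures, where heme-free soy or milk can give the same boost and an albumin control can conceal this. You added hemin to purified enzyme, with no cells or supplementary protein involved. The joint rise in Soret absorbance and activity supports the filling of empty heme sites.

Titrate hemin into small aliquots, find where specific activity plateaus, treat the batch at that ratio and remove the excess. Feeding hemin to cultures has a mixed record, so test that separately before changing your growth medium.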